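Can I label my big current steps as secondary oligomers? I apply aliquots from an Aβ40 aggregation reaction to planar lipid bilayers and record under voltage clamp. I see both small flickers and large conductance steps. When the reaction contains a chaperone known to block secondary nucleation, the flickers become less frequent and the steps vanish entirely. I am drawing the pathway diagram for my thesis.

Their origin is still unresolved. Blocking fibril surfaces leaves primary production running, so total loss suggests that the chaperone may inactivate finished oligomers. The steps could be primary and the surviving flickers secondary.

Count each event type separately from early lag to plateau. A primary product should rise before fibril mass, become scarce with about 2% seeds, and persist under a chemically unrelated secondary-nucleation inhibitor. A secondary product should follow fibril growth, dominate after seeding and decline under that inhibitor. Also add chaperone to preformed aggregates to test inactivation directly. Draw the arrows once these tests agree.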